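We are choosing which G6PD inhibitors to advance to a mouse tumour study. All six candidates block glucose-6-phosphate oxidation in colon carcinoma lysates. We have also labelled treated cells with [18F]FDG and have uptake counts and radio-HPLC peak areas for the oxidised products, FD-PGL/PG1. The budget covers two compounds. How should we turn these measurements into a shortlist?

The usual ranking rewards the largest fall in FD-PGL/PG1, and it could discard a working inhibitor. Consider how the signal forms:

Product per cell = uptake per cell × (FD-PGL/PG1 area ÷ summed peak areas).

That amount equals FDG-6-phosphate oxidised minus product removed. Your lysate assay measures neither term, because it uses another substrate. A drug may affect the two substrates differently, increase tracer supply or slow removal, so even the direction is undetermined. DHEA and G6PDi-1 can raise both uptake and FD-PGL/PG1, although G6PD knockdown lowers the product and knockdown of hexose-6-phosphate dehydrogenase (H6PD) barely moves it.

Two controls follow. First, assay each candidate against vehicle with each sugar phosphate separately, using 30 mM substrate and 0.6 mM NADP+ and reading at 340 nm. Second, silence G6PD and H6PD individually, confirm depletion by immunoblot at about 72 hours, and label the intact cells. Credit an enzyme only if its loss lowers the peak.

Evidence is thin and laboratories disagree, so check your own line before letting this peak decide the shortlist.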